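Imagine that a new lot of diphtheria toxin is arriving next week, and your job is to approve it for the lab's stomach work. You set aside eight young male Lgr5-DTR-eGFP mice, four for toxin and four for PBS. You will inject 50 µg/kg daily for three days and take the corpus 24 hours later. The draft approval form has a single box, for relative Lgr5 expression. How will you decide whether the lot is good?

If you fill in only that box, you could send back perfectly good toxin. An active lot can clear out the chief cells and leave the Lgr5 qPCR looking untouched. Remember that the tube also holds RNA from the surviving gland and isthmus cells, and they express Lgr5. They can light up an in situ slide as well.

So count the cells you meant to kill. Fix matched strips from the greater curvature and stain for gastric intrinsic factor, or GIF. Have someone code the slides, then count positive cells in vertically sectioned glands. Divide each mouse's cells per gland by the PBS mean and subtract from one. That is your depletion. Look at an H&E to see that the cells really are absent.

Not every lab gets the same transcript result, so run the qPCR on these eight mice too, and find out whether it follows your counts. If chief cells persist, go over genotypes, injections and timing as well as the toxin. If they are gone, approve the lot.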